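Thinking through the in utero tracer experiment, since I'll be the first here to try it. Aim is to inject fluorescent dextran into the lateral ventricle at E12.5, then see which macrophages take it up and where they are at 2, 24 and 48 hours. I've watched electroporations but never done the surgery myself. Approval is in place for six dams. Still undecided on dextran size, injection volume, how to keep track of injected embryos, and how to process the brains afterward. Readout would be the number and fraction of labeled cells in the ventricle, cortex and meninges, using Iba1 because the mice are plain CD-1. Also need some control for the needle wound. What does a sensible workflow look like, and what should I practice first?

Start with lysine-fixable 70 kDa fluorescent dextran, since 10 kDa spreads into tissue more readily. First get supervised surgical practice with an electroporator, plus dye injections into spare E12.5 embryos until you can reliably fill a ventricle without leakage.

1. Allocate two dams per time point, starting with one at 2 hours to check labeling. With two litters each, this is a pilot.
2. Inject 0.5 µl at about 5 mg/ml in PBS with 0.05% Fast Green, through a beveled 30 to 50 µm glass tip. Dams get approved analgesia, warmth and moist horns, with surgery under 30 minutes.
3. Include PBS-injected and untouched embryos in each litter to reveal wound effects. Map horn positions, skip embryos nearest the cervix, and confirm fluorescence at harvest.
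4. Fix whole heads overnight in 4% PFA to preserve the meninges, embed in agarose, and cut 500 µm vibratome slices. Ventricular macrophages detach from cryosections and bare slices, so before staining, cover each slice with 2 to 3% low-melting agarose near 37°C, set under a temporary coverslip. Practice on spare heads at each age, checking for even Iba1 penetration and for bare patches or clumps that suggest displacement.
5. Count dextran-positive and total Iba1 cells per compartment, blinded, in confocal stacks away from the cut faces and mainly in the hemisphere opposite the wound, adding CD206 to help identify border macrophages.

Labeled cortical cells could have migrated or taken up leaked dextran locally, so check the 2-hour sections for diffuse tissue and meningeal signal before claiming movement.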